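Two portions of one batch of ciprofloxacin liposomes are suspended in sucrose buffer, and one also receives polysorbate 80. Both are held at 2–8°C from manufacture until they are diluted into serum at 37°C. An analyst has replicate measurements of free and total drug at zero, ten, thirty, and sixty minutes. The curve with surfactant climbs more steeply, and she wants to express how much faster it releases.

Begin with what drives the signal. Drug dissolved inside a vesicle crosses the membrane and joins the free pool, at a rate set by membrane permeability and the dissolved concentration.

Freezing would complicate this picture. It crystallizes internal ciprofloxacin, cutting release by about half, and with polysorbate 80 it agglomerates lipid despite sucrose. These portions, however, stayed at 2–8°C. Neither consequence of freezing applies, and the ordinary comparison of rates can be derived directly.

Let R(t) be 100 times free drug divided by total drug. At the start, R0 percent is outside, which leaves 100 − R0 available for release. By time t, a further R(t) − R0 has emerged. The percentage of the initially enclosed drug released is therefore

E(t) = 100 × (R(t) − R0)/(100 − R0).

If a constant fraction of the remaining drug leaves each minute, the enclosed amount decays exponentially, so that

1 − E(t)/100 = exp(−kt).

Taking logarithms gives

−ln(1 − E(t)/100) = kt.

The procedure follows from these expressions. First, convert each measurement to percent free drug. Second, calculate E(t) for each replicate using its own starting value. Third, plot the logarithmic quantity against time, leaving out points so near complete release that assay noise dominates. Fourth, if the plots are straight, take their slopes as k and divide the surfactant value by the control value. If they bend, a single rate constant is unsuitable, so report E(30) for both portions together with the full curves. In either case, give the spread among replicates.

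A ratio above one, by more than that spread can explain, means that polysorbate 80 accelerates release from this liquid formulation under these assay conditions. The analyst can report it as such, with no change of surfactant and no frozen control.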